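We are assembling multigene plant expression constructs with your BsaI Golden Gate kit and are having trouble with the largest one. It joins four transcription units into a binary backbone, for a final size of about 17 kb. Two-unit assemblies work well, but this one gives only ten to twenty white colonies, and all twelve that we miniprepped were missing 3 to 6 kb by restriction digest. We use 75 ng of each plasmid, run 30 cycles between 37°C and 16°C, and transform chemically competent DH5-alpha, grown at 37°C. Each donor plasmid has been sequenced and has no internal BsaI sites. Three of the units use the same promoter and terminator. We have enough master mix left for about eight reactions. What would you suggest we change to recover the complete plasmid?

The likeliest cause is recombination between the repeated promoters and terminators, with smaller deletion products favoured during transformation and growth. I would change the strain and temperature first.

- Transform a strain suited to repeats, such as NEB Stable, and recover and grow at 30°C. Allow up to two days and pick the small colonies too. Leftover assembly reaction is worth trying first.
- Use equimolar donors, about 40 fmol each with 20 fmol of backbone, since 75 ng supplies fewer copies of larger plasmids. Run 60 cycles of 5 minutes at each temperature, then 5 minutes at 60°C.
- If colonies remain scarce, desalt the reaction and electroporate a strain such as DH10B, which helps considerably at 17 kb.

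Before using more mix, send two or three failed clones for whole-plasmid sequencing. Deletions running between repeats indicate recombination. Units skipped at the assembly overhangs indicate misligation, which requires changing any duplicated or similar overhangs.

I would spend two reactions on the revised conditions and keep six in reserve. Screen by PCR across the unit junctions, then confirm by digest and sequencing, and check again after transfer to Agrobacterium.

If deletions persist, give the repeated units different promoters and terminators, which is the most durable fix. For transient expression, you could instead co-infiltrate a pair of two-unit plasmids, since those already assemble well.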